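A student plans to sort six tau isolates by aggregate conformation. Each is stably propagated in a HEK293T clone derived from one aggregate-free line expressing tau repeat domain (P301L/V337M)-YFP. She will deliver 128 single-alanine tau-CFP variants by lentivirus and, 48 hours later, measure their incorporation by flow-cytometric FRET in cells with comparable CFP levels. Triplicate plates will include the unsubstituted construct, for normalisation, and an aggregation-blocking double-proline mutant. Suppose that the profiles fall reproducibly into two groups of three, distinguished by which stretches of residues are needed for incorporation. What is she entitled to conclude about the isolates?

A variant gives FRET when it joins the resident aggregate. If an alanine removes a side chain needed for packing onto that template, incorporation falls, so each profile maps the residues on which that aggregate's growth depends.

Because each isolate occupies its own clone, could the profiles describe the cells instead? Clones may differ in tau-YFP expression, aggregate load or ease of transduction, but these would raise or lower signals broadly. Comparing matched CFP levels and normalising to unsubstituted tau largely removes such effects, while the double-proline mutant defines the floor. To create these groups, three clones from the same parent would have to share a quirk that changes which stretches of tau are required. That is far-fetched, whereas different folds naturally bury different stretches.

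She can therefore conclude that the isolates, as propagated in these cells, fall into two conformational classes with different residues contributing to their ordered cores. The three members of each class have the same or closely related folds at the resolution of the scan.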